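A dye-displacement assay is meant to show how well a compound binds bacterial surface lipids: more binding frees more dye and gives more light. With soap-like compounds, however, the signal can peak and then fall, probably because clusters of compound and lipid capture and dim the dye.

A medicated gel film is meant to deliver a drug. Packing in more nanoparticles of a poorly soluble drug can reduce the total released, probably through precipitation within the gel. In each case, crowding seems to move material into a form that no longer does its job.

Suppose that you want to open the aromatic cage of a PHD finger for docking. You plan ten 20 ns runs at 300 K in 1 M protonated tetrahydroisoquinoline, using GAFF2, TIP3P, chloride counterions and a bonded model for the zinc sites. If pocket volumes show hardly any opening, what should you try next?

Here again, a substance with a water-avoiding surface is used at high loading.

| Case | Abundant material | Suspected trap | Tempting verdict |
|---|---|---|---|
| Assay | Soap-like compound | Mixed clusters | Weak binding |
| Film | Drug | Precipitate | Too little drug |
| Simulation | Aromatic probe | Ring stacks | Rigid cage |

Adding more probe could just feed the stacks, and you might abandon a usable pocket.

Net charge is no guarantee of dispersal. The close relative protonated isoindoline π-stacks near 1 M in GAFF2/TIP3P, probably helped by counterion screening. Your probe is so far only a suspect, so examine its cluster sizes and ring-centre radial distribution. Persistent stacks with a strong peak at 3.5–6 Å would settle the matter.

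Unlike a bench scientist, you can then forbid the contact directly. Fix an uncharged dummy at each aromatic ring centre, try Rmin = 12 Å and ε = 0.0001 kcal/mol for dummy pairs, and zero all its other Lennard-Jones terms. Verify that the peak has gone before judging the cage again.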